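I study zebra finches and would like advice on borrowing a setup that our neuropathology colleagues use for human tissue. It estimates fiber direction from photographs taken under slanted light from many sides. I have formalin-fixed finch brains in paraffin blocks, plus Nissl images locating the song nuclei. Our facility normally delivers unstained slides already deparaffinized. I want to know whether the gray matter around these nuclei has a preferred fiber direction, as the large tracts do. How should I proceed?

A quick scan of those slides could make organized gray matter look directionless beside convincing tracts. Dewaxing leaves white matter measurable but drops gray matter scattering into noise, and stains only partly repair the loss.

Order 5 µm sections dried onto glass with their paraffin intact. Image them that way, choosing an exposure that avoids saturation, because waxed tissue scatters strongly. Support for this is thin and may not carry over to birds, so scan one section before and after xylene and compare its gray matter peak pairs. Keep the others waxed meanwhile.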